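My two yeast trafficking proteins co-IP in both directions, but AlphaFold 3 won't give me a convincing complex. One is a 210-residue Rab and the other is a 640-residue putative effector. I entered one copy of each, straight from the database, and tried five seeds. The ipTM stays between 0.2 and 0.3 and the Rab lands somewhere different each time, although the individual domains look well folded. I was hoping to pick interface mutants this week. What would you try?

I would first rerun it with GTP and one magnesium ion. Effectors usually recognize the GTP-bound switch regions, and sequence alone leaves that state unspecified. Then work through these steps.

1. Trim the Rab's flexible C-terminal tail, usually about 30 residues, and run it against overlapping effector fragments of 150 to 250 residues, cutting between domains. Small binding sites are often missed in full-length proteins.
2. If the effector has a coiled coil, try two copies of each protein, since many Rab binding sites form across a dimer.
3. Add any likely bridging partner, because reciprocal co-IP does not establish direct binding.

Use five seeds each. Look for a recurring pose involving the switch and interswitch regions, with low interchain predicted aligned error and ipTM ideally above 0.7. If you get one, choose three or four conserved, interface-buried effector residues and mutate them singly, checking expression alongside the co-IP. I would not pick mutants from the current models.

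If nothing converges, spend the week making effector truncations and the Rab's GTP-locked (catalytic Gln to Leu) and GDP-preferring (P-loop Ser or Thr to Asn) variants. A true effector should favor the former. A pull-down using purified effector and GST-Rab loaded with GTPγS or GDP would test both directness and nucleotide dependence.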